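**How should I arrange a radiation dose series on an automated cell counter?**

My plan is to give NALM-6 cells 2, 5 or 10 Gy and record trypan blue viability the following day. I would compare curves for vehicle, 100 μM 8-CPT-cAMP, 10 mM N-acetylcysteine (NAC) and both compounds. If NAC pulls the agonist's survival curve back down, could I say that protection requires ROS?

**Best answer:** No, because that curve will drop anyway. NAC together with 8-CPT-cAMP kills NALM-6 cells at zero dose, and your counter cannot distinguish those deaths from failed protection. Take NAC out of the design.

Try 100 μM ascorbate first. It eliminates the extra killing in REH cells, so check that this carries over to NALM-6. Give unirradiated cultures vehicle, agonist, ascorbate or both at matched pH, and measure propidium iodide uptake after 24 hours. The culture containing both is the one that decides. Keep ascorbate if it shows no added death, and otherwise change scavenger.

Then run your series with a 0 Gy point for every treatment. At each dose, killing is 1 − (viability at that dose / the same treatment's viability at 0 Gy). Protection is the share of that killing which the agonist prevents, worked out with and without scavenger.

Use CellROX Green two hours after exposure to see whether ROS decline, and switch scavengers if they don't. Lower ROS with intact protection argues against your hypothesis. If protection shrinks too, confirm with a second scavenger.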